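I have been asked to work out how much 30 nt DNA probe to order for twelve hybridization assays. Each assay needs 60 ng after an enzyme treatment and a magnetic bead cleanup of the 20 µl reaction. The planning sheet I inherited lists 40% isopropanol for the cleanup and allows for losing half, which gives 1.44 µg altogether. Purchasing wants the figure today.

My order depends on that recovery, and half is about tenfold too hopeful. At 7.5% PEG, a 30-mer barely binds in 40% isopropanol and needs about 53% for half recovery. I will use 54.5%. The total volume is 20/(0.625 − 0.545) = 250 µl, including 93.75 µl of SPRI suspension (20% PEG, 2.5 M NaCl) and 136.25 µl of isopropanol. Expecting roughly 60% back, I need 720/0.6 = 1,200 ng, plus spare. Beads and buffers vary, so I will check one aliquot by fluorometry before and after cleanup.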